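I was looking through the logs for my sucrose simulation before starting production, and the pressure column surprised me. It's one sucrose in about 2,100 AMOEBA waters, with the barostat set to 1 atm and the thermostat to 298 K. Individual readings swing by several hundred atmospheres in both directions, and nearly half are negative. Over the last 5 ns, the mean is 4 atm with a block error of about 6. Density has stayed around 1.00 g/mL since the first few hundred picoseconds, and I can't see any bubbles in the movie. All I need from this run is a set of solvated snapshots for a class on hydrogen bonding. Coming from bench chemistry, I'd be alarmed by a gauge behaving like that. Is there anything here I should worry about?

No, this is what a healthy simulation of that size looks like. Your mean of 4 ± 6 atm is consistent with the 1 atm target, and a steady density near 1.00 g/mL is right for dilute sucrose at 298 K. You can go ahead with production.

A bench gauge averages over an enormous number of molecules and collisions, whereas your log reports a single instant in a box about 4 nm across. That reading is the small difference between large attractive and repulsive contributions, plus the thermal motion. Water is also so stiff that a 1% change in volume corresponds to roughly 220 atm, so swings of several hundred atmospheres are expected. Negative readings just mean the box is momentarily under tension, and with a mean so close to zero, nearly half should be negative.

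For the class, continue from your final coordinates and velocities with the same settings. Saving a frame every 10 ps for 1 to 2 ns gives 100 to 200 snapshots with distinct water arrangements, since hydrogen bonds in water swap partners within a few picoseconds. If you saved coordinates during the last 5 ns, you can simply use those. To show an individual bond breaking and reforming, add a run of about 10 ps with frames every 10 to 20 fs.

When preparing the pictures, centre the sucrose and wrap whole water molecules around it first, so that no bonding partner is stranded across the periodic boundary. Then keep whole waters within about 3.5 Å of the sugar. A common hydrogen bond definition is an oxygen to oxygen distance below 3.5 Å with a donor-hydrogen-acceptor angle above about 150°. If you use VMD, loosen its strict defaults of 3.0 Å and 20° from linear to 3.5 Å and 30°, or students will see fewer bonds than they should.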